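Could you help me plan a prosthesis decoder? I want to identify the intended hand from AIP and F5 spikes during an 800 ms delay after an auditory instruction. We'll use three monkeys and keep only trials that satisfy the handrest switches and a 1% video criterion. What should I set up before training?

Save continuous hand motion and try decoding the instructed hand from that first. Movements too small for your criterion can give the hand away, something seen so far in only one monkey, and your decoder might exploit related firing.

For each animal, reference motion before the cue and run a cross-validated linear classifier on accepted trials across cue and delay. If it does no better than shuffled labels, proceed. If it reliably wins, compare neural tuning in motion-matched trials and equally sized random subsets, and build on the tuning that survives matching.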